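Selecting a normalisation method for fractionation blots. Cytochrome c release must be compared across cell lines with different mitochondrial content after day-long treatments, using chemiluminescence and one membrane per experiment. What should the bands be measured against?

Measure cytosolic cytochrome c against the total in the same sample, reporting cytosol divided by cytosol plus pellet, provided the released protein stays in the cells. Each sample then supplies its own denominator, which largely cancels differences in mitochondrial content and cell number. Normalising to tubulin or GAPDH alone would make mitochondria-rich lines appear to release more.

Load equal cell equivalents of the two fractions side by side, rather than equal protein. The easiest way is to lyse the pellet in the same volume as the cytosol. If the pellet band is too strong, load a fifth as much and multiply back. Use a digital imager and a short dilution series to confirm that both bands are in the linear range of one exposure. Use total protein staining to check loading, and tubulin and COX IV to check separation.

After day-long treatments, released cytochrome c can be degraded or leak into the medium, making this ratio an underestimate. Vesicle-shedding cells such as microglia may also export it unequally between lines, even with low LDH leakage. For such cells, blot a 10,000 × g, 30 minute pellet of the cell-free medium. Collect floating cells and compare each summed signal with its untreated control. If the total falls or the vesicles carry appreciable signal, add an earlier time and report pellet cytochrome c relative to COX IV or VDAC, provided that marker holds steady. Express this as percentage loss from each line's untreated control. This is also the better option when lanes are scarce.

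Put every line and its untreated control on each membrane, and compare the change from baseline across at least three independent experiments.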